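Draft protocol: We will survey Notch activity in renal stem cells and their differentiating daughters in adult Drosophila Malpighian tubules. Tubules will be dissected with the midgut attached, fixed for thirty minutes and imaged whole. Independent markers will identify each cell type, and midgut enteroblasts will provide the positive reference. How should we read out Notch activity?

Comments: Confusing these small cells is the usual concern, but your independent markers address that.

The weak point is choosing an assay by its success in a strong responder. Lesser responses may never clear its detection limit, just as a stain validated on bright tumour cells misses dim ones in blood. A reporter approved on enteroblasts alone might make renal stem cells seem falsely inactive.

This happens in the midgut, where Su(H)GBE-lacZ misses low stem cell activity that E(spl)mβ-lacZ detects beside much brighter enteroblasts. In tubules it is only a suspicion, so test it:

1. Pilot mβ alongside Su(H)GBE-lacZ and reporter-free flies.
2. Choose settings that resolve mβ in the attached midgut's stem cells, then record continuous intensities in tubules.
3. Induce adult Notch RNAi in both tissues for up to a week. It abolishes the midgut stem cell signal, and should remove any Notch-dependent tubule signal.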